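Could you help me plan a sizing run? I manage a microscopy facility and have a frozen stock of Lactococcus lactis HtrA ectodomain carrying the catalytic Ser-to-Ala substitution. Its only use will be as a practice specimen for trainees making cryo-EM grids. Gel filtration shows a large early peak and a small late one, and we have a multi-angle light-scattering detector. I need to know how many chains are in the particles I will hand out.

Run the early peak from that very stock through the column and light-scattering detector in your grid buffer, then divide its molar mass by the sequence mass of one chain. Making wild type would be necessary if you wanted the natural enzyme's resting state, because the serine substitution can alter the subunit count. Your trainees will image the mutant itself, so it is the correct sample. Reinject a thawed aliquot near the concentration used for grids to check that the particles persist, and label the tubes with the variant name and measured count.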